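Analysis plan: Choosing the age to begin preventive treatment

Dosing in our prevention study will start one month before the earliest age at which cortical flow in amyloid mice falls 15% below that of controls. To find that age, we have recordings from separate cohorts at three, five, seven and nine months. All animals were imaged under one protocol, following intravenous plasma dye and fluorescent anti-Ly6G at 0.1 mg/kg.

The threshold will be applied to antibody-free flow. Although non-depleting, this label can selectively raise flow in amyloid mice, probably through reduced neutrophil adhesion. The existing recordings could therefore cross 15% late and delay treatment.

At each candidate age, we will record new mice of both genotypes before injection and determine onset from those baselines. Because published support is limited and mixed, we will then give antibody or vehicle, repeat the measurements and test the genotype-by-treatment interaction. Any onset age derived solely from labelled animals will be flagged as possibly too late.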